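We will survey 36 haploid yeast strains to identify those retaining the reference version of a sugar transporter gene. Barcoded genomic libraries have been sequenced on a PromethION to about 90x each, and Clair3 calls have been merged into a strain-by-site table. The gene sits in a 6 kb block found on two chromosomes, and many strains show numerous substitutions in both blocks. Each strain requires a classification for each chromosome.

Empty table cells within these blocks will start as "unresolved". Where long duplicates carry dense variation, reads can align to the wrong chromosome and hide real SNPs in mixed pileups without disturbing coverage.

We will define block boundaries by aligning the reference to itself with `nucmer --maxmatch --nosimplify`. For each strain, we will count differences in 100 bp windows, including uncalled ones, and compare allele fractions with those in single-copy DNA.

Classification will rest on a separate consensus for each block, built from reads anchored in chromosome-specific flanks or from a spanning assembly. We will report the number of supporting reads. "Reference" will require nearly uniform reference support throughout the gene, and "variant" will require a clean alternative allele. Persistent mixtures will prompt checks for additional copies or mixed cultures. All other cases will stay unresolved.

Medaka, with the matching basecaller model, will provide a second call set. Evidence that it recovers such SNPs is limited and comes from bacteria, so we will check its calls against each consensus.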